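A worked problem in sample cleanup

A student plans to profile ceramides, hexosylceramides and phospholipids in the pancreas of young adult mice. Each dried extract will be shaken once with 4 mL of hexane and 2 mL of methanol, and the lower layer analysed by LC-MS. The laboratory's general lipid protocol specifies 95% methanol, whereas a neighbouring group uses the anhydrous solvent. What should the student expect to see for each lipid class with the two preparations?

The usual reasoning sorts lipids into fats, which enter the hexane, and membrane lipids, which remain in the methanol. Its flaw is the assumption that ceramides travel with the phospholipids. With 95% methanol, the student should expect less than half the ceramide signal given by anhydrous methanol. The major phospholipids and hexosylceramides will stay mostly in the lower layer in both preparations, so they will give no warning.

The added water causes this fall. The ceramides abundant enough to follow respond alike, without an evident trend in chain length, so even their profile may look normal. The figure is a comparison of signals and does not state absolute recovery.

Anhydrous methanol has its own drawback. Although triglycerides and cholesteryl esters go mostly into hexane without any water, a noticeable amount carries over. Including 2% water curbs this, at a cost of about a quarter of the ceramide signal.

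A better procedure therefore runs as follows. Add deuterated ceramide to the tissue before extraction. Dry a portion of extract corresponding to about 3 mg of pancreas, and add 2 mL of hexane and 1 mL of methanol containing 2% (v/v) water. Vortex for 30 seconds three times, centrifuge for five minutes at 5,000 rpm, and collect the lower phase.

To confirm the prediction, treat a matching aliquot with anhydrous methanol, and assay both phases of each tube for ceramide, standard and triglyceride. Partition loss appears as a decrease in methanol accompanied by an increase in hexane. A decrease alone points toward handling loss or ion suppression, and an unchanged signal means the water has cost nothing further. Correction by the standard is valid only if the ceramide-to-standard ratio does not shift. Should a fatty extract leave too much triglyceride, try larger volumes or repeated partitions first, and check again.

The student should start at 2% water and keep to the least that removes enough fat.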